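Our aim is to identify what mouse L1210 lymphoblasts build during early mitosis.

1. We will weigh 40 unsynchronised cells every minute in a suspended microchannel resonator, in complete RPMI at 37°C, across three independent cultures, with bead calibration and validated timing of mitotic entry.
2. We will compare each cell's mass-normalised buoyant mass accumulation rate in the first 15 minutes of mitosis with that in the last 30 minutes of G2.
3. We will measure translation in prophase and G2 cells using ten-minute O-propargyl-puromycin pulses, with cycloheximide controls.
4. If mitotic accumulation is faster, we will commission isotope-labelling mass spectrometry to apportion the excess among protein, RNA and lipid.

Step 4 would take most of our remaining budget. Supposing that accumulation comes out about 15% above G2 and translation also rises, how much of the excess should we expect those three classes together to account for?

The size of the excess matters here, so I'll estimate it. If these cells double in about eleven hours, they gain roughly 1.6% of their buoyant mass in fifteen minutes. A rate 15% higher adds only about 0.24%, or around 0.2 pg for a cell of 80 pg. I need to ask what else could supply so little.

Instrument drift seems an unlikely source, given bead calibration and each cell serving as its own control. There is no synchronising drug to distort growth, entry timing is validated, and the window should close before anaphase elongation complicates the weighing.

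What I can't dismiss is mitotic swelling. Cells begin taking up ions and water at about this time, eventually gaining 10% or more in volume. The resonator is blind to that fluid only if its density matches the medium. If a cell takes in 100 fL that is denser than RPMI by just 0.002 g/mL, it gains 0.2 pg, which is the whole excess. Lighter fluid would instead conceal some growth. Amino acids and other small metabolites would also register without belonging to any of the three classes.

Would higher translation settle it? It would make a protein contribution more plausible, but puromycin labelling reports nascent chains, with no subtraction for degradation and no direct conversion to picograms. Translation could rise while solutes supplied much of the extra mass. Isotope incorporation would likewise need a correction for turnover before I could balance it against net gain.

So I wouldn't budget on any particular share. The three classes probably explain most ordinary growth, but could explain anything from little to all of this small difference. I'm confident that steps 1 to 3 leave that open, and much less sure how large the solute contribution really is.

I would run those steps and make step 4 conditional on one further resonator experiment, repeating the comparison with swelling suppressed by a sodium/proton exchange inhibitor such as EIPA. That needs volume measurements to confirm suppression, with treated G2 rates as the baseline because the drug may itself slow growth. If the excess survives, I would commission the mass spectrometry. If it disappears, I would hold the money, since the excess may not be macromolecular at all.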